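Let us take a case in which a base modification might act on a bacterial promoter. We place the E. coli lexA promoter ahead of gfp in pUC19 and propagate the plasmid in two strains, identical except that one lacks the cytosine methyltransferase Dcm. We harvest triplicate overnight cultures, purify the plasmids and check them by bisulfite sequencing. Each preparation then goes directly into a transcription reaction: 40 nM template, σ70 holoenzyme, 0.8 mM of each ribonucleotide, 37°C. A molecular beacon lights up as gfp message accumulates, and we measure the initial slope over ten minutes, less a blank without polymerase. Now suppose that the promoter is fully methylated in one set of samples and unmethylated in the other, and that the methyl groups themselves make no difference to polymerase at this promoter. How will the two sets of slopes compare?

Let's start with what the polymerase sees in each tube. We have the same sequence at the same concentration, with the same enzyme and nucleotides, and we have stipulated that the promoter's methyl groups do nothing. Any difference must therefore come from something else that the plasmids bring with them.

The best candidate is supercoiling. We use the plasmids as purified, so they retain the linking number they had in the cell, and initiation can be sensitive to that. Could losing Dcm shift it? Dcm neither cuts nor rejoins strands, and its few sites on a plasmid this size should barely alter the overall twist. We would need an indirect effect on gyrase, topoisomerase I or the cells' energy state, large enough to move the whole topoisomer distribution. Overnight cultures can yield more relaxed plasmid than growing ones, but both strains reach stationary phase, and losing Dcm has little effect on ordinary growth. Any difference between them is probably small beside the variation among preparations. If we did see a reproducible gap, a chloroquine gel would test this explanation.

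We might also ask whether all the gfp message starts at our promoter. On a circular template, polymerase can read through from vector promoters, and the blank without polymerase will not remove that signal. However, both sets carry the same vector, so this contribution should be shared. It could dilute a real promoter effect, but to create a difference it would need a strong methylation response of its own, which we have no reason to expect. The beacon, meanwhile, binds the same RNA in both cases.

So we expect the two sets of slopes to be essentially the same, with a methylated to unmethylated ratio near one and ordinary scatter among the triplicate preparations.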